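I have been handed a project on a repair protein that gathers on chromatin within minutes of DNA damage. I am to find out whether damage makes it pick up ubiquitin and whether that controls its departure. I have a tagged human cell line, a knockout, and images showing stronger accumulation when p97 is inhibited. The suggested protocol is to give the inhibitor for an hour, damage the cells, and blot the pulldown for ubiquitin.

The hour before damage matters most. During that time, conjugates all over the cell will go unprocessed, probably draining the free ubiquitin my protein needs. I could lose more new modification than I trap and wrongly call the result negative. A proteasome inhibitor would pose the same danger. The images don't reassure me either, since a protein can pile up at lesions with less ubiquitin on it.

So I will begin with no drug. I'll take a short time course around 15 minutes, lyse under denaturing conditions, and digest with nuclease so that the bound protein isn't thrown away with the pellet.

Once I have the peak, I'll compare vehicle with the hour of pretreatment. I need to see this for myself, because findings conflict and the support comes from just two UV-responsive proteins in whole-cell samples. I can also try dosing at the moment of damage. That makes sense but is unvalidated, so it stays only if it gives more signal than vehicle.

Each treatment gets an undamaged partner. For each lane I'll take ubiquitin over recovered protein, then divide by the value for undamaged vehicle.

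Depletion is only the likely explanation, so I'll probe a second damage-induced substrate and free ubiquitin. If both drop, I have support for it.

For the departure question, I need a mutant that cannot be ubiquitylated. I'll put it into the knockout, make a wild-type rescue in parallel, and compare residence at damage. Before trusting it, I must confirm that it still forms its complex and, if that complex is a ligase, still supports modification of other substrates. The bare knockout would remove all those functions together.

Last, I'll give the inhibitor to the mutant cells and follow downstream repair factors. Any further change must come from something other than ubiquitylation of my protein.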